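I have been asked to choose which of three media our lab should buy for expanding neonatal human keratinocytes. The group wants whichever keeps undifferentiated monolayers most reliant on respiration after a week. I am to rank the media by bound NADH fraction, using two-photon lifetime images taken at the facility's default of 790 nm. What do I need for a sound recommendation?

The 790 nm setting stands out, given that these are keratinocytes. Their mean lifetime in the NADH channel goes from roughly 1 ns at 725 nm to 1.5 ns at 810 nm, probably because keratin light gets counted as bound NADH. The fits could look excellent while my ranking says little about respiration.

I'll first take fields from each medium through 725, 750, 780 and 810 nm, then 725 again to catch light damage. Power and pulse width must match, with similar photon totals, and I'll run fibroblasts in the same buffer.

If only the keratinocytes climb, I have the problem, though no name for the emitter. If both climb, or my cells sit around 1.5 ns throughout, I can't tell and will treat them as affected. Short, level values would let me analyse normally at 725–750 nm.

For affected cells I'll try 730 nm, provided it precedes the climb, with detection around 470 nm. That remedy is unproven in cells, so my table will say "apparent bound fraction". I'll recommend a medium once oxygen consumption supports its ranking.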